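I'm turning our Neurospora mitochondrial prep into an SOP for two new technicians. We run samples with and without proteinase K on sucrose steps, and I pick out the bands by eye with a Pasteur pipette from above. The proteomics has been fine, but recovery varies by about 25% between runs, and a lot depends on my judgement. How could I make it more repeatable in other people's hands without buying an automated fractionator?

Replace picking by eye with collecting a fixed volume from a fixed position. On step gradients the band sits at an interface, so mark that on the tube when pouring. Use a syringe with a blunt, wide-bore needle, clamped with a depth stop, and slowly withdraw the same volume every time.

To set that window, collect two or three gradients in 0.5 ml fractions from the top and assay citrate synthase and your usual contaminant markers. Do this with and without proteinase K, including the lower layers and pellet, since digestion can make intact mitochondria band denser, probably by releasing attached light membranes. This may not happen with Neurospora on sucrose, but if the peaks differ, give each treatment its own window, as one wide window would collect more contaminants. If the position wanders, keep serial fractions as the routine and pool by a written rule. Side puncture at a marked height also works well with thin-walled tubes.

Some variation probably arises earlier, so specify culture age, grinding time, protein load, digestion conditions and brake setting, and check the sucrose stocks by refractometer. Fix the dilution before pelleting too, using at least three volumes of sucrose-free buffer added slowly, because residual dense sucrose costs you mitochondria.

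Have the technicians photograph each tube before and after collection and record citrate synthase activity in the load, collected band and final pellet, which shows where losses occur. For sign-off, split one crude prep among the three of you and aim for recoveries within about 10 to 15%, with comparable purity.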